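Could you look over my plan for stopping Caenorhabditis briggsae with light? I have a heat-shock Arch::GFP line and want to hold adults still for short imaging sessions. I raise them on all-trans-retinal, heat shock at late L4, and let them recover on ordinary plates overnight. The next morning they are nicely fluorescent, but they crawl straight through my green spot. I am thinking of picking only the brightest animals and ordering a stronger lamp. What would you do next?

Change the recovery plates first. Arch needs retinal while the protein is present. In C. elegans, free retinal seems to become insufficient within about 6 hours of withdrawal, whereas induced Arch takes about 12 hours to become fully effective. Your worms probably run out before most of their Arch is ready to load. GFP glows with or without retinal, so brighter animals will not help, and more light cannot drive an empty pump.

1. Seed plates with bacteria containing 500 µM all-trans-retinal, and keep them dark.
2. Take some of your unresponsive worms about 24 hours after induction, feed them on these plates for at least 3 hours, and retest. If they now stop, the cofactor was missing.
3. For new batches, start with 37°C for 30 minutes at late L4. Let the worms recover at 20°C in the dark on retinal plates. This is the change that matters most.
4. Test 12–24 hours after induction. Expect most of the response to be gone by the third day.
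5. If imaging requires plain plates, transfer at 24 hours. Loaded Arch can keep working for at least another day. Pilot any transfer between 3 and 24 hours before relying on it.
6. Measure your 550 nm power at the plate, divide by the illuminated area, and run an intensity series. In C. elegans, a few mW/mm² stops about half the animals, and 11–16 mW/mm² stops nearly all.
7. Run continuously fed and never-fed groups beside your old schedule. I expect the old schedule to resemble the never-fed group, although continued crawling does not exclude weak silencing.

These timings rest on limited C. elegans evidence, with depletion inferred from behavior. Check them in your species by scoring separate retinal-fed batches at 6, 9, 12 and 24 hours. Consider a new lamp only if fed worms still respond poorly and your intensity is low.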